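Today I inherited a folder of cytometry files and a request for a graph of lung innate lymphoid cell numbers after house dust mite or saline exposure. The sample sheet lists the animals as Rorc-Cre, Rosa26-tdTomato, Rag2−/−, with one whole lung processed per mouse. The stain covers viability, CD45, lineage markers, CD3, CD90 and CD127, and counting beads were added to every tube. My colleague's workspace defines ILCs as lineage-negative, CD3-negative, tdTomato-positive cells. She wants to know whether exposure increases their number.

These events are red because Cre permanently switches on tdTomato in cells that express Rorc, and their descendants inherit the label. That marks some ILCs. In an ordinary mouse it also marks αβ T cells, which express RORγt while developing in the thymus.

That overlap causes trouble whenever the animal has T cells. Some downregulate CD3 and their receptor, pass the exclusion and can end up as the majority of the supposed ILCs. CD90 and CD127 cannot separate the two. With such mice I would need CD5, ideally on its own detector, and would count only the negative cells.

These animals, though, are Rag2 knockouts. They cannot assemble antigen receptor genes and have no mature T cells, and allergen exposure does not change that. My colleague's definition is suitable, and the panel has what I need. I'll analyse the files in the usual way.

1. I'll check compensation and acquisition stability, so that technical differences don't look like treatment effects.
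2. I'll select live, single, CD45-positive cells.
3. I'll keep the lineage-negative, CD3-negative, tdTomato-positive events, using the same boundaries for both groups, and look at CD90 and CD127 to describe their phenotype.
4. I'll calculate cells per tube as gated events × beads added ÷ bead events recorded. Dividing by the fraction of the lung suspension that went into the tube gives cells recovered per lung.
5. I'll plot one point per mouse and estimate the difference between exposure groups with a confidence interval.

No correction for T cells enters the calculation, and no new staining is needed to answer her question. I'll label the axis as Rorc fate-mapped ILCs per lung. The reporter includes cells that have since switched RORγt off, so if she later wants current ILC3s specifically, that will take an RORγt stain. For now I can make the graph from the files I have.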